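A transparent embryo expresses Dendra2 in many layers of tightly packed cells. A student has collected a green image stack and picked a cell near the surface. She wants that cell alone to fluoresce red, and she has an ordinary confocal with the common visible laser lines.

Why not use 405 nm light? It also converts cells in the cone above and below hers.

What should she do? She should use primed conversion, rapidly scanning inside the soma with 473 nm (2–4 µW) and 635 nm (1–2 mW) light simultaneously, for up to about a minute.

What keeps the mark small? Both colors are needed, and an NA 1.30 objective confines their effect to roughly 4–8 µm axially within 50 µm of the coverslip, without added optics. That estimate comes from gels, so she should inspect side views.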